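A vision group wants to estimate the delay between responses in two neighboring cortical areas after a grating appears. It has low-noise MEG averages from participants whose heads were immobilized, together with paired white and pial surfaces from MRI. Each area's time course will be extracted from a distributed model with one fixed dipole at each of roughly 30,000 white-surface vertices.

The dipoles are fixed, so direction errors can mix the two time courses. A column with direction u and strength s produces the field Lus, where L is its three-column lead field. Columns run from white position w to approximately the paired pial position p, giving u = (p − w)/‖p − w‖.

This lies about 25° from the white normal. Refining normals changes only about 10°, under the roughly 15° detectable. Therefore preserve vertex pairs during decimation and recompute Lu. Evidence remains slight, so verify a free energy gain above 3 before estimating delays.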